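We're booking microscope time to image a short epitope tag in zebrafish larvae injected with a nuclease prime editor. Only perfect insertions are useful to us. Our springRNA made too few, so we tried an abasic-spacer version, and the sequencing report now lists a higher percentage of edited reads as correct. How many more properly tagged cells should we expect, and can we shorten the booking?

That percentage rises whenever faulty edits leave the denominator, and the spacer causes this by suppressing scaffold copying. In embryos, unlike cultured human cells, those lost products do not detectably become exact insertions. Assume no extra tagged cells, and keep the full booking. Recalculate both groups as exact reads divided by all reads, since the evidence covers few loci and yours could show a modest gain. For a severalfold increase, try a pegRNA with a homology arm of roughly 13 nt. Sequence about ten embryos separately, then schedule imaging from that recalculated measure.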